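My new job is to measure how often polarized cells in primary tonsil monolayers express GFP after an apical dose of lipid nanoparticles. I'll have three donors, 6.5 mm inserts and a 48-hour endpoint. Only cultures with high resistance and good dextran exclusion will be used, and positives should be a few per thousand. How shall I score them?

I want to say that a rare signal lies within a structure, yet the easy readouts only show that it lies in the vicinity. Whatever sticks to the outside gets added in, and the smaller the true amount, the more that matters. People measuring selenium in plankton face this: selenite left on the cell surface after saline washes is booked as intracellular.

My surface material would be unpolarized cells riding on the monolayer. They'd see the particles first, and flow or a flattened image would merge them with the sheet. I don't know that they favour these particles, but if so I could report apical delivery where there is none.

A tight barrier can't exclude them, and counting the top layer would enrich for them. So I'll stain nuclei, ZO-1 and E-cadherin, and take stacks in preselected fields at 1 µm steps. After tracing the sheet with GFP hidden, I'll place each positive in XZ and YZ as integrated, overlying or ambiguous, and report each group.

I mustn't write off the overlying ones yet, since epithelia can eject cells after entry. I'll compare their numbers on undosed inserts, fix some inserts earlier, and check apical washes for green cells.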